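A fluorescent reporter for the protein αSMA is meant to pick out activated fibroblasts. Soon after a mouse heart attack, however, most cells containing the protein are dark, probably because the reporter lags. Any label can be accurate about what it marks while omitting much of its target.

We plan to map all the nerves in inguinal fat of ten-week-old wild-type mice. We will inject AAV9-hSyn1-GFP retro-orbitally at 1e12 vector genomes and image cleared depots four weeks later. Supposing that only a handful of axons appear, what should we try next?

Here too, one label represents a whole population, so whatever it skips goes uncounted.

| Heart | Fat |
|---|---|
| αSMA protein | Synapsin, present in most nerves |
| αSMA reporter | hSyn1-GFP |
| Dark activated cells | Dark axons |

The map would understate innervation. The cause in fat is unknown, so don't assume that waiting helps.

hSyn1 can miss axons positive for tyrosine hydroxylase (TH) or CGRP, and anti-GFP staining doesn't recover them. Labs' results are mixed, so co-stain for both markers and score each class's coverage. If they are missed, keep the dose and timing but use AAV9-EF1α, which labels both with less non-neuronal background than CAG. Get further specificity from counterstaining or Cre.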